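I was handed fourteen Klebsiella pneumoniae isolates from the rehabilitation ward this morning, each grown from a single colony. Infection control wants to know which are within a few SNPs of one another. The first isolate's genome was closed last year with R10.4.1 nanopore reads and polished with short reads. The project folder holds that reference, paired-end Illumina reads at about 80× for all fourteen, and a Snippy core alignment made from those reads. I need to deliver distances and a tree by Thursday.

My first thought is whether real differences could be missing from this alignment. That can happen when nanopore reads go through Clair3 with `--haploid_precise`, which sometimes labels a well-supported SNP heterozygous and throws it away. Letting all such calls through creates even more errors, so that situation needs candidates from a second caller and a recount in every isolate.

Here, though, nanopore sequencing only supplied the reference. The variants came from Illumina reads through Snippy, which uses FreeBayes. The step that discards those SNPs was never run, and I have no reason to add a rescue procedure for it.

I will use the existing calls and proceed normally. I will check coverage and the aligned fraction for each isolate, exclude repeats where short reads cannot be placed confidently, and run Gubbins on the whole-genome alignment if recombination needs removing. Then I will calculate pairwise distances, build the tree and read it alongside the admission dates. Any close pairs go to infection control as possible links.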